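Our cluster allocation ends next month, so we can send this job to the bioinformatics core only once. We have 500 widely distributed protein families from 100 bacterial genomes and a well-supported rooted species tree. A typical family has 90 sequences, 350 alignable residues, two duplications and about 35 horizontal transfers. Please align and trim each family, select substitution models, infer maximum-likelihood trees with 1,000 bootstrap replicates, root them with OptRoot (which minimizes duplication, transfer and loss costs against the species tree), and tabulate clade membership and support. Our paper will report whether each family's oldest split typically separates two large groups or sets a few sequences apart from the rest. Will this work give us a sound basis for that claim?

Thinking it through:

The claim rests entirely on root position, since the same unrooted tree can look balanced or lopsided depending on where we root it. With 350 residues for 90 sequences, some short branches will be wrong, although that alone would mostly blur the pattern across 500 families. The species tree is well supported, so it is a lesser worry.

What matters more is the information available to OptRoot. Duplications can anchor a root, but we have only two per family against about 35 transfers. An unrooted tree of 90 sequences has 177 branches, so there is roughly one transfer per five branches. With that much movement, reconciliation can explain many different roots at nearly equal cost. A transferred or misplaced sequence may even be cheaper to put at the base than to account for where it sits.

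Would those mistakes average out? Of the 177 branches, 90 lead to single sequences, and many others lead to just two or three. A poorly constrained root is therefore much more likely to set a few sequences apart than to divide two large groups. Truly balanced families could look lopsided, and adding families would only make that bias look more convincing.

The bootstraps would not warn us, because they measure support for unrooted splits. A small clade can have 100 percent support and still be the wrong place for the root.

As specified, then, the job is not a sound basis for the claim. I am fairly confident of the bias's direction, though unsure of its size. We should make two additions to the single submission. First, root the same trees by minimal ancestor deviation, which uses branch lengths and is less sensitive to transfers, though vulnerable to uneven rates. Second, run simulated families with known balanced and lopsided roots, matching our transfer load and rate variation, through both methods. We should report a typical shape only if methods that recover both simulated shapes support it.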